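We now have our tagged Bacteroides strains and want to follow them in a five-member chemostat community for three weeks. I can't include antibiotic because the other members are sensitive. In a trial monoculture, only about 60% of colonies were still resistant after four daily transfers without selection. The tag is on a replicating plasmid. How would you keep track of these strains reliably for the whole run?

I'd move the tag into the chromosome. With that much loss in four transfers, the plasmid could be largely gone within three weeks, and you'd mistake its loss for your strain declining.

The usual choice is a pNBU2 vector, which integrates at an att site in a serine tRNA gene and is generally stable without selection. Conjugate it from S17-1 lambda pir, select on erythromycin or tetracycline as appropriate, with gentamicin against the donor, and confirm the junction by PCR. Many strains have two att sites, so choose clones with matching single insertions. If yours lack a usable site, use allelic exchange at a neutral locus.

Give each strain a unique barcode and follow it by qPCR, with genomic DNA standards, or by amplicon sequencing if you have many tags. If the strains are already genetically distinct, qPCR against unique chromosomal regions lets you use the untagged parents and skip construction altogether. For viable counts, you can still plate withdrawn samples on antibiotic.

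Before starting, passage cured, retagged strains without selection for roughly the generations you expect, about 70 at a dilution rate of 0.1 per hour, and check 100 colonies for retention. Compete each against its parent too. During the run, freeze pellets and glycerol stocks daily so you can revisit any surprises.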